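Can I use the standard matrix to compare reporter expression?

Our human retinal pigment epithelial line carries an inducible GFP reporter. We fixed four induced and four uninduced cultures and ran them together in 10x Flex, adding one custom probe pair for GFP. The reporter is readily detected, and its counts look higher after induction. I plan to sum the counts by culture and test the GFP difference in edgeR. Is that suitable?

Your GFP count comes from a single probe pair, which makes this straightforward. When Flex sums several pairs for a gene, their yields can differ enormously, and it pays to inspect each pair's mean before interpreting the total. Here the total already is the individual measurement, so there is no hidden imbalance and nothing to drop or average. The same pair measures both groups, so its efficiency largely cancels. Go ahead with integer sums per culture, normalize the libraries as usual, and test induced against uninduced.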